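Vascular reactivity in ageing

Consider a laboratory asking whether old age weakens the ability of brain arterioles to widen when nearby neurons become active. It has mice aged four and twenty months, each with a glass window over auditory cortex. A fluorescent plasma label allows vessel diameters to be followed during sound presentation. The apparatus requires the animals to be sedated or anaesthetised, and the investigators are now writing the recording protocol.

Most people would first reach for chlorprothixene, reasoning that it works well for calcium imaging and that isoflurane dilates vessels. However, chlorprothixene can nearly abolish evoked dilation in pial and penetrating arterioles. Wide-field neuronal responses remain almost normal, so nothing seems wrong, and longer stimuli do not help. If young vessels barely move, an age-related deficit has no room to show.

The decisive step is to use about 1% isoflurane alone. At this dose, resting dilation is minimal and the evoked response is delayed but preserved or enlarged. Above roughly 1.5%, it reportedly shrinks, probably because the vessels are already dilated.

1. Omit chlorprothixene, even as premedication. Induce briefly and maintain the same isoflurane level at both ages.
2. Wait for resting diameter to stabilise.
3. Locate the responsive area and distinguish arteries from veins, for example by dual-wavelength intrinsic imaging.
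4. Match vessel size and depth between ages. Arteries wider than 50 µm are delayed most, and deeper segments tend to respond earlier.
5. Present 2 seconds of 80 dB white noise, interleaving silent trials.
6. Choose the peak search window and trial spacing from anaesthetised pilot recordings, since awake timings may miss the peak.
7. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset time and peak time as well.

These recommendations rest on limited evidence, and findings differ among laboratories. Pilot both ages and verify that dilation in young mice clearly exceeds silent-trial fluctuations. Weak responses in enlarged vessels suggest too much isoflurane, whereas unusually still vessels with intact calcium signals suggest vascular drug suppression.

Even light isoflurane suppresses responses in neuronal cell bodies and loosens the link between activity and blood volume. Questions about normal coupling are therefore better answered in awake animals.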